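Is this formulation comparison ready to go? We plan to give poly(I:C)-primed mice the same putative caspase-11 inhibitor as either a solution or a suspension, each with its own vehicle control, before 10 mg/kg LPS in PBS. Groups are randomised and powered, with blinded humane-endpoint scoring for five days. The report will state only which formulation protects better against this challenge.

Your endpoint can be prevented by more than one route, and in such assays success doesn't reveal which route was blocked. In primed mice at this dose, death can require both TLR4 and caspase-11, so a TLR4 blocker can masquerade as a caspase-11 inhibitor.

That causes an error only when survival is used to name the target, however. Your report will say which preparation of one molecule protects better against this particular challenge. Some or all of the protection may well come through TLR4, and the better formulation would still be the better formulation.

Run it as written. Keep the 10 mg/kg challenge, check each formulation against its vehicle, and compare the two treated groups with a log-rank test.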